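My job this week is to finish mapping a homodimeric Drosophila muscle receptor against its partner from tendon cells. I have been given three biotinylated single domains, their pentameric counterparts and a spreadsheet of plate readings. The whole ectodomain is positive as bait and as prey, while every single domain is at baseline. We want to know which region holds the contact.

A domain separated from a homodimer can read negative in both plate orientations and still bind normally by surface plasmon resonance. I will therefore test all three that way before designing constructs. I will capture them, the whole ectodomain and a tag-only reference in equimolar amounts, then inject freshly gel-filtered monomeric partner at 0.1 to 10 times the intact KD. Specific, saturable binding with near-intact affinity locates the main site, whatever the spreadsheet says. How often this succeeds is unknown, so folding and oligomer checks, then pairs and forced dimers, remain my fallback.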